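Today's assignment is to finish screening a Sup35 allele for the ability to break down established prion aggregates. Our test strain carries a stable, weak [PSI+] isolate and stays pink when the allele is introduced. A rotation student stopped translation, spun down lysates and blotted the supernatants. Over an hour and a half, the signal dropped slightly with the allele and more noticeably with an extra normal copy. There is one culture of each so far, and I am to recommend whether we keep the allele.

Neither signal rose, but demanding a rise would risk discarding a real hit. Fiber ends keep consuming monomer without new synthesis, so the smaller drop may be the effect I'm looking for. Pink colonies don't settle it, since disassembly needn't cure the prion.

My measure will be R, the final soluble signal divided by the initial one, with wild type as the benchmark. I'll match total Sup35 and grow at least five log-phase cultures per genotype. After an initial sample, half of each gets cycloheximide, and half gets cycloheximide plus 3 mM guanidine hydrochloride, for roughly 100 minutes.

I'll keep the allele if its R is significantly above wild type's and falls significantly when guanidine blocks Hsp104. Without that reversal, poor incorporation could explain the smaller drop. The wild-type guanidine arm gauges general inhibitor effects.

Shrinking polymers could contaminate those supernatants, so I must verify that the signal is monomer. On semi-denaturing agarose, polymers should shrink with cycloheximide and be larger with guanidine. Before accepting a negative, I'll raise the mutant-to-wild-type ratio.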